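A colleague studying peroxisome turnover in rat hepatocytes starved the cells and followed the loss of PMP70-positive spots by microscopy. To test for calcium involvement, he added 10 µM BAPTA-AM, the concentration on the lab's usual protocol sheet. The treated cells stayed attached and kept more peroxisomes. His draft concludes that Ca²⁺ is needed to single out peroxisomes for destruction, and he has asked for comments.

He should retitrate the chelator against autophagic flux before keeping that conclusion. Peroxisomes are degraded through the same pathway as other autophagic cargo, and 10 µM BAPTA-AM can suppress that pathway. They would then persist even if they had been singled out perfectly. Good attachment says nothing about this.

I suggest treating fed and starved hepatocytes with solvent or 2.5, 5 or 10 µM, keeping exposure brief and consistent between assays. Each condition needs twin dishes, one receiving 200 nM bafilomycin A1 for around two hours. On a loading-corrected LC3 blot, flux equals the bafilomycin dish's LC3-II minus its twin's. He should then recount spots only at concentrations where this increment resembles the solvent control.

For mitophagy in Parkin-expressing RPE1 cells, 5 µM can reduce clearance with no detectable loss of flux. Liver cells and peroxisomes may have a different window, or none, so his own titration is essential. Retention with normal turnover would support a selective role. If retention always accompanies reduced turnover, he should remove the claim.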